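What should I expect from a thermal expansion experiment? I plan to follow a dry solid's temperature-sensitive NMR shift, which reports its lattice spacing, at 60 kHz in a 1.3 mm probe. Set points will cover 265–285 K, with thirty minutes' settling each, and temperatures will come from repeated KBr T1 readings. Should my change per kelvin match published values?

**Best answer:** Thermal lag is the usual suspect, but thirty minutes is ample for that rotor.

However, your whole denominator comes from one technique, and consistency within a technique says little about agreement with others. When neuroscientists match network layers to brain regions, the winner replicates across listeners yet changes with the scoring metric.

T1 is your metric, so you could get a straight line with too shallow a slope and infer unusually weak expansion. Near room temperature, T1 can overstate spans by half even when matching set points, cutting slopes by a third. It can also disagree with the KBr shift by about 10 K.

The cause is unknown and not all labs find this, so check first. Measure both KBr observables and sealed methanol at three set points, with your spinning rate and flows. Use methanol's scale if another span agrees within 1–2 K.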